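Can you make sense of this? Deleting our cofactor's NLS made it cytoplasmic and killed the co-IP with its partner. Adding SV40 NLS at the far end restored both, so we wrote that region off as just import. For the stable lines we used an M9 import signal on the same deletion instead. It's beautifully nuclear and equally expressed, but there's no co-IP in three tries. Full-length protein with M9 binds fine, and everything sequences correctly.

My best bet is that the deleted region does more than import, and SV40 replaced both functions. Classical NLSs are basic and bind importin alpha, whereas M9 is much less basic and uses transportin. Full-length M9 protein binds, so M9 itself is unlikely to interfere.

Test this in the full-length protein with no added NLS. If the motif fits K-(K/R)-X-(K/R), change only X, which matters least to importin, to alanine and to something milder. A mutant that stays nuclear but loses the co-IP implicates the motif beyond import. If both still bind, the basic residues could be doing both jobs.

SV40 could be substituting in two ways:

1. The partner may need a basic patch, which SV40 supplies even from the far end. Add a similarly charged stretch that doesn't bind importin alpha to the M9 deletion. Restored, salt-sensitive binding would support this.
2. Importin alpha/beta may bridge the proteins, possibly after lysis. Blot your IPs for both, expecting them in the constructs that bind, although their presence alone doesn't prove bridging.

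The quickest way to separate these is to add about 5 µM GTP-loaded RanQ69L to wild-type and SV40 rescue lysates, ideally with CAS to help release importin alpha. If the partner leaves with the importins, suspect bridging. If it stays after they have gone, favor the basic patch. If that is ambiguous, test purified proteins with and without importins.

For now, drop the conclusion that the region is only for import. Keep the M9 lines, because if the contact proves direct, you already have a nuclear, nonbinding mutant and its matched control.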